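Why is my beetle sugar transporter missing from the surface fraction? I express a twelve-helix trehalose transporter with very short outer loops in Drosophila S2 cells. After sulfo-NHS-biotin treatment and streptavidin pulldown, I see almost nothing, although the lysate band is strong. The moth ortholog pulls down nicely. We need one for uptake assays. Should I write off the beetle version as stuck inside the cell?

Not yet. The reagent needs accessible amines, so it can miss a surface protein even when its ortholog labels well. Model your exact construct, discounting outer lysines that are buried, salt-bridged or against the membrane. Trust the pulldown only if some remain and a known surface-localized beetle version labels well above an ER-retained one.

Otherwise, coexpress an mCherry fusion with EGFP-CAAX and take confocal sections. For each cell, calculate the fraction of above-threshold EGFP intensity in pixels where mCherry also exceeds threshold. Compare with both controls, then confirm by blotting isolated plasma membranes.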